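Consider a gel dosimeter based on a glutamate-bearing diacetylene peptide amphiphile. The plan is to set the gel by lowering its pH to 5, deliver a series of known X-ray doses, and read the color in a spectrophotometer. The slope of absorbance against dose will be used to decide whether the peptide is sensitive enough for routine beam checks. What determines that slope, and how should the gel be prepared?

Color comes from polymer. At low conversion, the signal is approximately ΔA = εℓYD, where ε is absorptivity per reacted monomer, ℓ is path length, D is dose and Y is the concentration polymerized per unit dose. The slope is therefore εℓY, and a shallow slope could reflect the preparation as much as the peptide.

Under UV, polymerization depends on pH for at least one such amphiphile, being high at 7, lower at 5 and very low at 9. Setting a gel with acid thus cannot be assumed to preserve Y. Whether X-rays give the same ranking has to be measured.

Prepare 5 mM samples at those three pH values, plus a neutral sample with any necessary salt. Give them equal X-ray doses and calculate G = ∫(A_after − A_before)dλ from 400 to 700 nm. Scattering also contributes to A, so dilute all samples equally and repeat if one is cloudy.

Default to pH 7, using a supporting matrix if needed, and accept another condition only if its gain is clear and at least equal. Then calibrate the slope in that finished gel.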